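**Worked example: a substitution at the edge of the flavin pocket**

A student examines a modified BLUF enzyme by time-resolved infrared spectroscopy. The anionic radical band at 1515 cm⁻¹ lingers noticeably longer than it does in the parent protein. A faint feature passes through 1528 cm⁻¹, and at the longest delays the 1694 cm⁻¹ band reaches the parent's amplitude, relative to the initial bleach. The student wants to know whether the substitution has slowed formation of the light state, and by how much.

The full-sized carbonyl band at 1694 cm⁻¹ shows that this protein reaches the light state in about normal yield. Special caution is needed when the anion appears without detectable products and the enzyme is presumed dead. Rare switching may then accumulate under a lamp, and a population active in darkness may escape difference FTIR, so only turnover measurements can establish inactivity. Here the product is directly visible, and ordinary kinetic analysis applies.

Fit each protein's data globally to a sequential model convolved with the instrument response. Use the fewest components that leave unstructured residuals, and assign them from their marker bands. Identify the time constant τ for the rise of the light state, check it against the 1694 cm⁻¹ trace, and report τ(variant)/τ(parent) with uncertainty from replicate measurements. A ratio reliably above one gives the factor by which formation has slowed.

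The faint neutral radical band is compatible with this reading, since an intermediate that forms slowly and decays quickly never becomes abundant. The student can report delayed but productive photochemistry.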